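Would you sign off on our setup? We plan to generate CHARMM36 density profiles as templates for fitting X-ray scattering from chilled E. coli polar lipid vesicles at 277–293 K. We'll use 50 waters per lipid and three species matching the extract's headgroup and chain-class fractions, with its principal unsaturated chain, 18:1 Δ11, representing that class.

One thing stands out: a varied class is being collapsed into a single member. Correct totals don't guarantee correct packing, probably because differences within a class help stop molecules from lining up.

You lose short 16:1 and other minor chains, so the templates could be roughly 0.05 nm too thick and partly ordered at 277 K. Your fits could inherit that bias.

Keeping only dominant native chains can over-order a chilled bilayer, and a double bond closer to mid-chain can compensate. Use oleoyl (18:1 Δ9), although it isn't native, and keep cy17:0's ring at 9,10. Retain about 37% saturated chains, even if your PG then has none. Other labs don't all agree, so check area, thickness and trans fraction against a full-composition simulation across your range, including microsecond replicates at 277 K. Allow for up to about 0.02 nm of remaining excess thickness in the cold.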